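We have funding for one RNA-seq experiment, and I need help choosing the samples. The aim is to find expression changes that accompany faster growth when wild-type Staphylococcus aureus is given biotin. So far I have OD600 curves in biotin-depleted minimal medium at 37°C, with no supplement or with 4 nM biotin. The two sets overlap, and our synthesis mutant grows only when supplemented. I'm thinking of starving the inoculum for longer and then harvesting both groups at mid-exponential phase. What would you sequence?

Hold the sequencing until you have a condition in which biotin speeds growth. Your present cultures could reveal responses to biotin, but they offer no growth advantage to relate them to. The mutant shows that the medium is adequately depleted, so change the temperature before trying more starvation.

S. aureus makes biotin, and the benefit of supplying it can vanish at the 37°C optimum. At 30°C, it may shorten doubling time by roughly a third. The evidence is narrow and other laboratories' findings vary, so verify this before paying for libraries.

Wash an overnight culture, dilute it to OD600 0.0001, and compare zero with 4 nM biotin at 30°C for about 40 hours. Fit the exponential part of ln(blank-corrected OD) against time, and take ln2/slope as the doubling time.

If the difference holds in independent cultures, sequence both groups at 30°C, harvested at the same exponential-phase OD. Should the budget allow, add both 37°C groups to help identify biotin responses that also occur without faster growth.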